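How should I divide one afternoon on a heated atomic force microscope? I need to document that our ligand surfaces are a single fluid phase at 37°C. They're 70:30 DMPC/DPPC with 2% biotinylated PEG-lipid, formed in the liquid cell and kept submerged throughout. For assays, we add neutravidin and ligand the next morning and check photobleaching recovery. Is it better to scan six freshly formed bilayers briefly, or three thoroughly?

Air damage is the usual worry, but yours never leave the buffer. What matters more is that either schedule samples an intermediate stage. A material just beyond its melting range can change state when something is attached, and replicating the earlier stage only makes you more confident about the wrong object.

Your lipids finish melting around 31°C and should look smooth when bare. Neutravidin then brings out domains under 300 nm, most likely gel, while fluorescence stays uniform and recovery complete. You'd be certifying a single phase that your assays probably don't have.

Spend the afternoon on paired images, even if you manage only two bilayers. Scan 3 µm fields at 37°C, add neutravidin at assay loading, allow about an hour, and scan again. In the morning's bleaching session, include DMPC with matching support, anchor fraction and protein loading, also at 37°C. Put your extra replicates there, since the slowing to look for is only about 15%. If you find domains, try 90% DMPC or more and repeat both checks.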